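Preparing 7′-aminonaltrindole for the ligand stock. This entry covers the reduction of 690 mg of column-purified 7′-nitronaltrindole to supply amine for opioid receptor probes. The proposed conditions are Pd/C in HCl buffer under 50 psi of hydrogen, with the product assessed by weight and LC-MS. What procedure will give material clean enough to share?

1. Replace the proposed conditions with Raney nickel and hydrazine. Pd/C in HCl buffer gives a monochlorinated byproduct of this amine, whereas nickel gives clean product faster and more cheaply.
2. Dissolve the 690 mg in 30 mL of ethanol, without HCl. Work in a hood, because hydrazine is toxic.
3. Add 2 teaspoons of wet Raney nickel in portions, then 561 μL of hydrazine (7.7 equivalents) dropwise to control gas evolution.
4. Stir for 1 hour at room temperature under nitrogen, with a vent so that pressure cannot build.
5. Filter, keeping the pyrophoric cake wet, and concentrate. Chromatography is unnecessary.

Why does the acidic hydrogenation chlorinate the product? HCl is the most likely chlorine source, but the site and mechanism are unsettled. Substitution may occur on the phenol ring, or the hydroxylamine intermediate may lose water and capture chloride on the ring that bore the nitro group. A separate LC-MS peak at m/z 464/466, in a 3:1 ratio, reveals the byproduct without distinguishing these routes. Neither explanation changes the choice, so make the stock with nickel.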